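Anyone studying proteasomes might expect a three-residue anchoring tail to be useless without its tip. I read that yeast Rpt2 defies this: its contribution to holding the complex together shows only when all three residues go. Possibly the other two still make contact. My takeaway is that an incomplete negative makes a real effect look small.

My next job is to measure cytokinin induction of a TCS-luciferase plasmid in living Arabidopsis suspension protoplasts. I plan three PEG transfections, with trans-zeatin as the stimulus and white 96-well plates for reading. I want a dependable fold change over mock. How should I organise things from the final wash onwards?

I also have a negative that I am tempted to treat as complete, and whatever activity survives in it will eat into my comparison. My shortened tail is the promoter without hormone, which still drives expression. Its product probably collects for as long as I leave the cells, so I could mistake a good reporter for a feeble one. The resemblance is only in the logic, though. I have nothing further to cut away, but I can limit the collecting time.

For these cells, the practical finding is that a night's rest raises background and can bury most induction, while their own genes go on responding. So I will finish washing at 09:00, keep them at 25°C, and add 200 µM luciferin at 15:00, using four wells per condition. After an hour of baseline readings, 1 µM trans-zeatin or mock goes in at 16:00.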